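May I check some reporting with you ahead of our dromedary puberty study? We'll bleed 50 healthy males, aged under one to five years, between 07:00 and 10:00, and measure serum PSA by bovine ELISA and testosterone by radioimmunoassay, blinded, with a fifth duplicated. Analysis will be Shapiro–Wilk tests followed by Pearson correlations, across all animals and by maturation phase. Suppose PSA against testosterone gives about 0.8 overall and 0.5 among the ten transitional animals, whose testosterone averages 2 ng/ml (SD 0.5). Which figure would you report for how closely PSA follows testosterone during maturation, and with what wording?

My first choice would be the overall 0.8, because maturation is the whole passage from immature to adult, and only the full sample covers it. With 50 animals, its 95% confidence interval would be roughly 0.67 to 0.88.

Could Pearson's sensitivity to skew or extreme values undo that? A few very high animals would have to be carrying the relationship. That seems unlikely with 50 males spread across development, and your Shapiro–Wilk tests should flag anything so marked. A transitional mean of 2 ng/ml with an SD of 0.5 gives no hint of a long tail either, so I'm comfortable with Pearson.

Then does the 0.5 mean that PSA follows testosterone less closely during the transition? Those animals occupy a narrow band, mostly about 1 to 3 ng/ml, and narrowing the range lowers a correlation even when the underlying relationship is unchanged. For illustration, if the overall testosterone SD were about 1.2 ng/ml, the same slope and scatter that gave 0.8 overall would give roughly 0.5 in that band. With only ten animals, the interval also runs from about −0.19 to 0.86, so it can't establish either weaker or tighter coupling.

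I'd write: “Across 50 males aged under one to five years, serum PSA immunoreactivity was strongly correlated with testosterone (r = 0.80, 95% CI 0.67 to 0.88). This cross-sectional association includes differences in age and maturation phase. Within the transitional group, which spanned a narrow testosterone range, the estimate was imprecise (r = 0.50, 95% CI −0.19 to 0.86, n = 10).”

Show the points coloured by phase and give the other phase estimates alongside. The figure to report across maturation remains 0.8.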